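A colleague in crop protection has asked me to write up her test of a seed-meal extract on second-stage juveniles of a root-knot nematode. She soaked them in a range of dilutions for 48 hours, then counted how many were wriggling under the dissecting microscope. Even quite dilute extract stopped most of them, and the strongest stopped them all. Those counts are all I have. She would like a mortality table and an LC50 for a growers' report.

Her counts arise from two processes that look alike, since paralysis and death both stop a worm wriggling. Juvenile flukes can survive days of complete immobility at about a thousand times their motility IC50, and I can't rule out something similar in nematodes. So even total arrest by a potent extract gives me no death rate. I'll tabulate numbers moving, fit an IC50 for motility, and mark mortality and LC50 "not determined". To fill those in, we need an independent viability stain, validated on live and heat-killed juveniles of her species.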